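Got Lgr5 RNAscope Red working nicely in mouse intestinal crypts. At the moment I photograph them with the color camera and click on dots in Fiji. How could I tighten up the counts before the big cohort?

Try imaging your existing slides with a Texas Red or Cy3 filter. Fast Red fluoresces, often revealing dots hidden by hematoxylin and making automated counting easier. Take short z-stacks at 40x with fixed exposure, then batch them through Fiji's Find Maxima after maximum projection.

If you prefer brightfield, keep the hematoxylin light, lock exposure and white balance, and use color deconvolution and subcellular detection in QuPath.

Either way, set thresholds using dapB, check against blinded hand counts, and freeze the settings. Estimate merged clusters by dividing their area by the median single-dot area.

Score 20 to 30 well-oriented crypts per mouse from the same intestinal region, treating each mouse as one replicate. Mix groups across staining runs, check Ppib for each block, and include a reference section every time.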